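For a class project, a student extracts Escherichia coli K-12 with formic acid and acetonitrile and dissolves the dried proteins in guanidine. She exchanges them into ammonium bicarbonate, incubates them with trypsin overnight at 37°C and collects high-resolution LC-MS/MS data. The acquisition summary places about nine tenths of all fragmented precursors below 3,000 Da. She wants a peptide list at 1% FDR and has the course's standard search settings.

Question 1: When would a bacterial extract need a search allowing five missed cleavages?

Answer: It would need one when digestion leaves mainly long, partly cut peptides, as can happen after about 15 hot minutes with trypsin in guanidine. A limit of two then excludes many true sequences and can cost half or more of the identifications.

Question 2: Does that describe this student's sample?

Answer: It does not. Her trypsin worked overnight in a favorable buffer, so digestion should be thorough. The precursor masses, given by M = z × (m/z − 1.0073), agree because most are small. Her summary is trustworthy evidence because it includes every fragmented ion, whereas a summary of identified peptides could conceal large ones.

Question 3: How should she search the data?

Answer: She should use the standard tryptic search with two missed cleavages, retain the ordinary mass, length and charge ranges, and filter against decoys to 1% FDR. Allowing five would add computing time and candidate sequences with few real peptides to recover.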